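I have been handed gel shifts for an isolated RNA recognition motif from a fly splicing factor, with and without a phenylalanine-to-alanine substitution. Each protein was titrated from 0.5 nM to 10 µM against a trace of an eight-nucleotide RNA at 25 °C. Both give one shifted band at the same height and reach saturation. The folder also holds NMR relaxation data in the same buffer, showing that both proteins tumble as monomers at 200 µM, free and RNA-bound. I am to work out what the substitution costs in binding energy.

A ratio of dissociation constants will answer this, provided both constants describe the same kind of complex. When would that fail? If a protein has several RNA-binding domains that also associate with each other, disabling one can apparently drive it into multimers. The mutant then binds more weakly yet forms a larger complex, and even a single band needs sizing across protein concentrations.

Here I have one domain, and both versions remain monomeric, with or without RNA, at twenty times the highest concentration on the gels. Self-association is therefore not in play, and the matching band positions agree. A gel filtration series would add nothing, so I will do the ordinary analysis.

I will subtract background, calculate bound/(bound + free) for each lane, and fit fraction bound = [P]/(Kd + [P]), taking total protein as [P] because the RNA is at trace levels. Then ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], with RT = 0.593 kcal/mol. I will report that as the cost of the substitution, with uncertainty carried through from the fits.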